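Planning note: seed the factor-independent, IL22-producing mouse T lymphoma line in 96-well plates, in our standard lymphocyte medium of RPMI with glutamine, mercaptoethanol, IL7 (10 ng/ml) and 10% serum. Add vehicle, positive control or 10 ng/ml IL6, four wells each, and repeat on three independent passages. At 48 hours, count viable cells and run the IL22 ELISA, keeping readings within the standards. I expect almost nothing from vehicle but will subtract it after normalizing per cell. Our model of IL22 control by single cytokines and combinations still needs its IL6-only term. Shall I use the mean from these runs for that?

The vehicle wells contain IL7 at 10 ng/ml, and the treated wells contain that same IL7 plus IL6. The comparison therefore measures what IL6 adds in the presence of IL7. Your model needs the effect of IL6 alone, and since it also describes combinations, a second cytokine in the medium changes which term the experiment estimates.

IL22 output could well feel that difference. IL6 signals largely through STAT3, while IL7 activates STAT5 and survival pathways that could amplify or restrain the response. Factor independence means the cells grow without added cytokine, but does not show that they have stopped responding to it. Nor would a nearly silent vehicle settle the matter. If neither cytokine does much alone but together they induce IL22 strongly, you would subtract almost nothing and credit the entire joint effect to IL6. Such an interaction is only a possibility in this line, but the present design cannot detect it, and any error would carry into the combination terms fitted afterward.

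The other differences are reasonably handled. Viable counts account approximately for IL6 changing cell number, readings within the standards avoid ELISA saturation, and three passages capture variation between cultures. Serum and mercaptoethanol are also shared background, but they are general culture supports that can reasonably define the model's baseline. IL7 is a deliberately added cytokine at an active dose, and this line should not need it to survive.

Do not use the mean from the runs as written for the IL6-only term. Wash the cells and carry them for a couple of passages in the same medium without IL7, so that its signaling subsides, then run vehicle, positive control and IL6 in that medium with the replication you planned. Use the mean of those three vehicle-subtracted, per-cell responses in the model.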